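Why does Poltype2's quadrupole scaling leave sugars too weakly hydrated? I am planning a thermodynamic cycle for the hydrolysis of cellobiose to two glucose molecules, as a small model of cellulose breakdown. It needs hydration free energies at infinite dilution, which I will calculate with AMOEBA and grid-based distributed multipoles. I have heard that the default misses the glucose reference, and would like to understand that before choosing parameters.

Reducing the hydroxyl oxygen quadrupoles to 0.7 weakens the hydroxyls' interactions with water. For glucose in your workflow, that removes about 5–7 kcal/mol of favourable hydration. Why the scaled model ends up missing the reference remains an open question. The factor is said to come from small alcohols and may not suit glucose. It is also possible that full quadrupoles mask an error in the multipoles or van der Waals terms.

You can choose parameters without resolving that.

1. Inspect both sugars' files to establish which factor they contain. Prepare a 0.7 version and a version with full gas-phase hydroxyl oxygen quadrupoles, leaving all other terms alone.
2. Calculate β-glucose hydration with each, using the same water model, windows and sampling.
3. Choose 1.0 if you obtain roughly −20.5 kcal/mol scaled and −26 unscaled. Choose 0.7 if it is already near −25, or if 1.0 is too negative by several kcal/mol. Record that you are judging against −25.5, since a different derivation gives about −18 and would support scaling.
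4. Calculate cellobiose hydration with the same choice. Full quadrupoles bring cellobiose close to experiment too.
5. Close the cycle with consistent standard states, including that of liquid water: ΔG(aqueous reaction) = ΔG(gas reaction) + 2ΔGhyd(glucose) − ΔGhyd(cellobiose) − ΔGhyd(water).

Do not assume that the scaling cancels in the last step. In short 1→4 glucose chains, each added residue widens the difference between the settings by about 3 kcal/mol, which is less than the shift for a free glucose.

Good agreement for cellobiose does not establish accuracy for longer cellulose fragments, but your cycle needs only the monomer and dimer. Once step 3 confirms the expected pattern, use full oxygen quadrupoles for both.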